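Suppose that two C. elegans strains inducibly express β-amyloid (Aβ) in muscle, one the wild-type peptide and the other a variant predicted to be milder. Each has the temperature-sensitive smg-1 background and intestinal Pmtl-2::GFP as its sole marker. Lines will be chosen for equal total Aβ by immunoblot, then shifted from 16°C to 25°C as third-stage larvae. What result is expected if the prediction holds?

Weaker expression is the obvious rival explanation for a mild phenotype, but choosing lines with equal Aβ deals with it. Separately built strains also invite a question about what was introduced alongside each construct, since any unshared passenger can contribute to the difference measured. In this assay the known example is rol-6(su1006). Although Rollers move abnormally, they paralyze later than GFP-marked worms with the same construct, an unexplained lag that resembles protection.

That error requires a Roller on one side of the comparison. Neither strain here carries rol-6, and their markers are identical, so the ordinary reading applies.

The variant should paralyze later. Score both strains every two hours from about 12 hours after the shift, with over 100 worms per strain across three populations. In each of at least three runs, subtract the wild-type strain's time to 50% paralysis from the variant's, expecting a positive value.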